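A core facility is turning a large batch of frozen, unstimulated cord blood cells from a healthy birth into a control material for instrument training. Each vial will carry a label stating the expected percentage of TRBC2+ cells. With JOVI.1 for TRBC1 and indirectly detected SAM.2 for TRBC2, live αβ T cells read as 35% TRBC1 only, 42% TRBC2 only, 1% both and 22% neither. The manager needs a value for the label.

**Should the label say 43%?**

No. Almost all healthy αβ T cells display one chain, so 22% unstained is far too many. If TRBC1 is sharply resolved, these are probably TRBC2+ cells that SAM.2 missed. Its performance varies among laboratories, so the facility should check it on this material.

**Does using only single positives solve the problem?**

It does not. The calculation 42/(42 + 35) gives 55%, but it discards the overlooked cells, most of which belong in the numerator.

**How should the value be assigned?**

Repeat the dual stain with another clone, such as JX1.1, gating live CD3+TCRγδ− singlets. Validate it on several healthy samples, requiring two distinct clusters and only a few percent double negatives. Then divide TRBC2+ cells by all αβ T cells.

If that is impossible and TRBC1 shows two clean peaks, print "64%, inferred," from 42 + 22. This fallback suits only healthy, resting cells. Patient specimens can contain false TRBC1-dim subsets or tumors lacking both chains, so they require validated dual staining.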